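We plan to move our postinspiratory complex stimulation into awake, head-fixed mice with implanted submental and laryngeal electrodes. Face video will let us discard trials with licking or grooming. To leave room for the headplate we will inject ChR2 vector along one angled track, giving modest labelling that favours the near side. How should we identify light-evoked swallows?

Voluntary mouth movements would be most people's worry, but your video screens those out. I would look harder at the limited, unbalanced access you will have to a circuit that coordinates several muscles. Driving a portion of such a circuit might make all of them contract without ever starting their shared program. With labelling concentrated near one track, you could mistake that contraction for swallowing and overstate how well stimulation works during wakefulness.

Under anesthesia, sparse, uneven expression appears able to produce just such an imitation: both channels burst, the laryngeal peak comes first, and activity stays within the light and stretches with it. This has not been established in awake mice, so test for it.

Let each mouse swallow water to give you its normal timing, then interleave pulses of five durations spanning 40 to 200 ms. Plot burst length against pulse length for each response pattern. Real swallows should keep the water peak order, continue beyond brief pulses and give a flat line. Put reversed responses with a rising line in a class of their own, apart from mainly laryngeal activity, and report those animals separately.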